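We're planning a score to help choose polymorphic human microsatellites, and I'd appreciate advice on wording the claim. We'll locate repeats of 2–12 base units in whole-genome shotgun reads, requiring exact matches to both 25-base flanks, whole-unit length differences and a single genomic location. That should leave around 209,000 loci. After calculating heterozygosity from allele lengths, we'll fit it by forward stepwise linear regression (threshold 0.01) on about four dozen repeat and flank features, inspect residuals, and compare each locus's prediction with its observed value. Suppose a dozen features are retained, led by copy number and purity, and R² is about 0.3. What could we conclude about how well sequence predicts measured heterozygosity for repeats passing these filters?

My first thought is that stepwise selection, followed by evaluation on the same loci, could flatter the model. But the scale matters. With about 48 candidates and 209,000 loci, fitting every candidate to pure noise would give an R² of roughly 48/209,000, or 0.0002. Even if related repeat families cut the effective sample tenfold, the optimism would be only a few thousandths. That cannot explain 0.3, and I would expect held-out loci to give practically the same figure. The 0.01 threshold might admit one spurious minor feature, and correlated features may substitute for one another, but neither threatens the overall fit.

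Next I consider what is being predicted. Shotgun reads may sample few chromosomes per locus, making heterozygosity noisy, while exact flank matching and the need to span the repeat favour shorter alleles in stable, unique sequence. These would matter for a claim about true population heterozygosity across all microsatellites. Your question is already restricted to measured values at loci passing the filters, so they do not overturn it. Random sampling noise generally lowers R², which also means I would not call the unexplained 70% entirely independent of sequence.

I would therefore conclude that sequence has real, moderate predictive power, and write: "Among approximately 209,000 microsatellites passing our filters, a linear model of twelve repeat and flank features, led by copy number and purity, explained about 30% of the variance in heterozygosity measured from shotgun reads." That corresponds to a correlation of about 0.55 between predicted and observed values, and a root mean square error about 16% smaller than assigning every locus the mean. It supports ranking candidates to enrich for polymorphic markers, although the prediction for any individual locus will remain imprecise.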